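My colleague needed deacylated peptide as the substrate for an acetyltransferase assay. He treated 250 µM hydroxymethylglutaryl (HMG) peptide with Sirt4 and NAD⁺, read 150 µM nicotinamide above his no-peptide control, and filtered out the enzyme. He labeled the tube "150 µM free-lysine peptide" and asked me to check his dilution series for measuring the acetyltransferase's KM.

Nicotinamide is released before Sirt4 removes an acyl group, and HMG peptide, despite being a good substrate, often triggers NAD⁺ hydrolysis while staying modified. A control lacking peptide misses this. His one-to-one assumption suits acetyl peptide, but here product is probably near 0.4 × 150 = 60 µM. That labeling error alone would inflate his KM about 2.5-fold.

The factor is too uncertain for setting a stock concentration. He should quantify both peptide forms by LC-MS against standards, then rebuild the dilutions from the measured free-lysine concentration.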